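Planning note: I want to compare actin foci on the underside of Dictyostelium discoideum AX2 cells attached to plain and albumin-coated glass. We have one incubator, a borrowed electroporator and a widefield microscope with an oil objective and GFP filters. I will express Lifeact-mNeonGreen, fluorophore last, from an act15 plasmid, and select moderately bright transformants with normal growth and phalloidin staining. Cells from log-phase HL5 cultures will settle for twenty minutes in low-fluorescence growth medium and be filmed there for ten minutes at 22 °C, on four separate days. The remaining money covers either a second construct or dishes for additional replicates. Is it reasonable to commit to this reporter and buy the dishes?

The choice depends on whether any weakness of the reporter could distort the comparison between surfaces enough to justify a second construct. Lifeact can alter actin dynamics at high expression, and act15 plasmids give variable expression between cells. However, the plan selects moderately bright transformants with normal growth and phalloidin staining, and the same cells go onto both surfaces. Placing the fluorophore after Lifeact is the conventional arrangement, and act15 is active in vegetative cells.

The next consideration is whether the foci will be visible. Although mNeonGreen is slightly red-shifted relative to GFP, it works well with ordinary GFP filters. Widefield imaging adds haze from the cell body, but ventral foci are bright spots next to the coverslip, where an oil objective performs best. Low-fluorescence medium reduces the background associated with HL5, and a bright fluorophore permits modest exposures over a ten-minute film.

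A change in cell state could also alter the actin pattern. Here, log-phase cells remain in growth medium at 22 °C for only thirty minutes, so starvation-induced development is not a serious concern. Medium components may adsorb to the plain glass, but that is part of comparing these surfaces under growth conditions, and another reporter would not change it.

What remains is ordinary variation between dishes and days, which the four-day design addresses and additional replicates help to estimate. The risk of a misleading result from the reporter is low, so it is reasonable to commit to Lifeact-mNeonGreen and buy the dishes.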